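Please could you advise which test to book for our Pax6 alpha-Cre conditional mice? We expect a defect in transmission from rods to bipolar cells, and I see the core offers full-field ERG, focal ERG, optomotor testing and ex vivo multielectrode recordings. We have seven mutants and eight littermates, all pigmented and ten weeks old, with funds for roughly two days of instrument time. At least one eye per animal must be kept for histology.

Book full-field ERG. A reduced dark-adapted b-wave with a preserved a-wave is the classic sign of a transmission defect, fifteen mice should fit into two days, and both eyes remain available for histology.

1. Dark-adapt overnight, work under dim red light, and mix genotypes across both days, blinded.
2. Dilate the pupils, hold body temperature at 37°C, and keep the corneas moist.
3. Record flashes from about −4 to +1 log cd·s/m², allowing up to a minute between the brightest.
4. Light-adapt for ten minutes at 30 cd/m², then record cone responses to see whether the defect is rod-specific.
5. Compare dim-flash b-waves and bright-flash b/a ratios, averaging eyes within each mouse.

The main catch is that alpha-Cre deletes mostly in peripheral nasal and temporal retina. Spared central and dorsal tissue will dilute the effect, so expect a partial reduction and map the deletion in your histology eye.

If the result is ambiguous, multielectrode recordings from the other eye can compare deleted and spared regions, though they are terminal, slower, and usually measure downstream ganglion cell output. Focal ERG is worthwhile only if your core can reliably target the periphery while preserving dark adaptation.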